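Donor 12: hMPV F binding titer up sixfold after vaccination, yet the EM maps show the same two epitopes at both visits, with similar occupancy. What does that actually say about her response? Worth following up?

Most likely, vaccination boosted her existing memory response, giving more antibody to the same two sites. That is expected in adults, nearly all of whom have had hMPV.

Similar occupancy doesn't contradict the titer. Complexes are made with a large Fab excess, so those sites may have been saturated at baseline, leaving a sixfold rise invisible. The maps also can't distinguish new clones or improved affinity within one footprint, and they can miss rare or fast-dissociating Fabs. You can say that no new epitopes were detected, but not that her repertoire was unchanged.

It deserves a modest follow-up. I would run neutralization on the paired sera first. A roughly matching rise supports a useful boost, and unless she is unusual within the cohort, I would stop there. If neutralization is flat, check whether the extra binding targets postfusion F or the trimerization tag, especially if the ELISA and EM used different antigen preparations. Adsorbing the sera with postfusion F or an unrelated protein carrying the same tag would test that.

To learn which site was boosted, titrate both sera against a competing mAb for each epitope. Repeating EM with threefold Fab dilutions also works, but costs more effort. If the rise remains unexplained, consider mapping both visits separately on F from the other hMPV subgroup, since recalled Fabs may stay bound only to a strain like the one that primed them. That is a long shot for a protein this conserved. Save B cell sequencing for exceptional potency or an interesting epitope.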